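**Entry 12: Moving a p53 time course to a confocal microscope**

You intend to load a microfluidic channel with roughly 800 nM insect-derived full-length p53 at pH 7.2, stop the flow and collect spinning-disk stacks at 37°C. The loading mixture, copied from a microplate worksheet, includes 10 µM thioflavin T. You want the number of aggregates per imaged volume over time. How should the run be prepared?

**What to expect:** The worksheet mixture will give low counts. Less aggregation is detected when this dilute p53 assembles alongside 10 or 20 µM ThT, and in your channel the dye still accompanies the protein throughout.

**What to do:** Remake the loading mixture with 1 µM ThT, which shows individual aggregates without significantly disturbing their formation. Use the same concentration in the priming buffer, and flush out any stronger solution left in the tubing. Set the counting threshold against a channel containing only buffer and dye, then record the series at 1 µM.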